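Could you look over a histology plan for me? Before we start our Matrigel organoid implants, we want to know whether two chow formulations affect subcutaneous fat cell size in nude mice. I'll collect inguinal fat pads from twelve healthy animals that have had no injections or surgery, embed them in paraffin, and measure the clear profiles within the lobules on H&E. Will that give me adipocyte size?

Your plan will do the job. Clear profiles need further identification in Matrigel grafts, where rat periosteal organoids yield adipocyte lookalikes that lack perilipin and Oil Red O staining. Your pads will come from healthy mice with no implant or wound, so ordinary lobules can be called adipose tissue on H&E alone, without frozen sections or extra stains.

Sample the same region of each pad, code the slides, and measure intact cell profiles in several systematically chosen fields. Calculate a mean area for each mouse, and compare the diets using those values.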